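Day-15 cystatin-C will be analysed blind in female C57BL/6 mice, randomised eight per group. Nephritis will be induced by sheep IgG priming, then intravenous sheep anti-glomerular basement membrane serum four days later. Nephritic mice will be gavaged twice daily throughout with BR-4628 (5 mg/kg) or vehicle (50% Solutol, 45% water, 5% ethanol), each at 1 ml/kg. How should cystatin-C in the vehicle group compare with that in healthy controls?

Your primed mice will already be mounting a response to sheep IgG when the antiserum arrives and coats their glomerular basement membranes. Complement and neutrophils act within hours, and the mouse's own antibodies, T cells and macrophages then sustain the attack on the planted antigen. By day 15 the glomeruli should still be inflamed and filtering poorly. Cystatin-C is produced fairly steadily and cleared by filtration, so it accumulates in blood. Injured tubules may spill it into urine, but that material has already left the circulation.

I would consider whether the vehicle could alter this course, since 50% Solutol sounds like a lot of surfactant. A 20 g mouse, though, receives only 20 μL per dose, containing roughly 10 mg of Solutol and 0.8 mg of ethanol. That ethanol dose, about 40 mg/kg, is cleared quickly, and the surfactant is diluted in the gut contents. To change the comparison, the vehicle would have to cause sustained diarrhoea and dehydration or substantially suppress the nephritis, and neither is likely at this volume.

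The mouse also experiences restraint and a gavage needle twice daily, each producing a brief rise in corticosterone. Glucocorticoids can increase cystatin-C production and dampen inflammation, which matters in principle if your healthy controls are unhandled. However, these short pulses fall well below sustained steroid treatment, and are unlikely either to prevent the disease or to mimic a substantial loss of filtration. Likewise, a few minutes of handling before bleeding will barely move a concentration that has built up over a much longer period.

You should expect serum cystatin-C on day 15 to be clearly higher in the vehicle group than in healthy controls, reflecting reduced glomerular filtration. The size of the rise will depend on the potency of your antiserum, and the vehicle group is a suitable disease baseline for judging BR-4628.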